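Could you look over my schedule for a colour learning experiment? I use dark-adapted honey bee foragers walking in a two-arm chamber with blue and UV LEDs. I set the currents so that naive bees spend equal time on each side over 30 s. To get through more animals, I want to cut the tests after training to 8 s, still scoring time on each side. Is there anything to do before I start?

Recalibrate at 8 s. UV tends to keep bees longer, so your match probably dimmed it until most entered blue first. A short test would capture blue's lead and end before UV catches up.

Try several intensity ratios, calculate (tUV − tblue)/(tUV + tblue) from the times on each side, and fit this against log ratio. Take the zero crossing and confirm it with new bees. The effect's size may depend on your chamber, so also count first entries and plot occupancy each second. Report any remaining bias as your baseline.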